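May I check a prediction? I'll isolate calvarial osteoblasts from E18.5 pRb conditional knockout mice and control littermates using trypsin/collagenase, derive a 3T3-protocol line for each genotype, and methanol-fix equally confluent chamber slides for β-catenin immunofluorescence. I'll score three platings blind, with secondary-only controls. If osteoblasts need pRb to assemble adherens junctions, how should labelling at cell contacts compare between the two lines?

A misleading result with clean secondary-only controls and three concordant platings would most plausibly trace back to derivation of the lines. The 3T3 protocol selects cells that escape senescence, often through loss of p53 or Arf function, and the two genotypes may take different routes. With one line per genotype, every plating inherits the same history.

To overturn the prediction, however, that history would have to either abolish junctions in the control or restore them without pRb. The usual immortalizing changes relieve growth arrest, and 3T3-type lines generally retain contact inhibition and cadherin contacts. Passaging before prolonged crowding also gives little advantage to cells that lose junctions, and no obvious advantage to knockouts that rebuild them. Drift could alter the size of the contrast, but is unlikely to erase it. Attributing an observed difference to pRb would be a separate step, best supported by early-passage cells or pRb re-expression.

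Another unseen failure would be overgrowth of the knockout culture by unrecombined cells, since calvarial digests are mixed. Those cells would need to make up much of the final line, whereas pRb loss generally favours continued proliferation, so takeover is unlikely. A pRb blot of the finished lines would settle it.

Methanol can extract soluble β-catenin, which might make a cell with an intact cytoplasmic pool look depleted. It preserves the cadherin-bound pool well, however, and that is the pool being scored, with matched confluence giving both lines similar opportunities for contact.

If osteoblasts need pRb to assemble adherens junctions, the control line should show strong β-catenin labelling along cell contacts, while the knockout line should show weak, discontinuous or absent labelling there, even where cells touch. Any remaining knockout signal should look more diffuse, and nuclear accumulation need not occur.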